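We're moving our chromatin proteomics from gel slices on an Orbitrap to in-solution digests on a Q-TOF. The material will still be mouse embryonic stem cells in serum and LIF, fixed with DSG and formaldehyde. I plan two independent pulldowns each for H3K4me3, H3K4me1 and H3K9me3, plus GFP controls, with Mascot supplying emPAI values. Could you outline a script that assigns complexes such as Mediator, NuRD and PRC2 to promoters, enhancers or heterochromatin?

Most people would start by having the script return the top-scoring mark in each row. That gets most proteins right, but in these cells PRC2 can score a little higher with H3K4me1 than with H3K4me3 and come out as an enhancer complex, even though ChIP-seq locates it at promoters. So small a lean might point either way on your new setup, so have the script examine the margin too.

1. Compute mean emPAI for each mark from its two pulldowns.
2. Retain proteins that reach a Mascot score of 50 in at least one mark pulldown. Their top mean must be at least five times each GFP control and three times at least one other mark. Discard cytoskeletal and cytoplasmic proteins.
3. Give a provisional label from the top mean: promoter for H3K4me3, enhancer for H3K4me1 and heterochromatin for H3K9me3.
4. Match the names against a list of all Polycomb subunits, including Suz12, Ezh2, Jarid2, Mtf2 and PRC1 members such as Cbx7. Flag them whatever they score.
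5. Output H3K4me3/H3K4me1 for every protein, both from the means and for each replicate.
6. Plot the replicate ratios of PRC2 beside those of Polr2a, a promoter binder, and Esrrb, an enhancer binder. If those two references look alike, stop and troubleshoot the pulldowns.
7. Let PRC2 keep a promoter label when H3K4me3 is clearly ahead. When the marks are close or H3K4me1 leads, use its ChIP-seq location. If you have no ChIP-seq to consult, suppress the enhancer label. Do not let subunits vote, since members of one complex are not independent observations.

Steps 4 and 7 matter most. There is no standard cutoff for "close", so make it a parameter and start it at the margins of any labels that conflict with available ChIP-seq. Have the script pass other proteins with clear margins and print "ambiguous" for near ties that ChIP-seq leaves unresolved.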